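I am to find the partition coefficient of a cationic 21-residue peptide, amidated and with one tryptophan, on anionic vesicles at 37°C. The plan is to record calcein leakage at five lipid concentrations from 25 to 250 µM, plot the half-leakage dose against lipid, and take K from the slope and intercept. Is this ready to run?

I would be reporting how much binds while observing only something that binding eventually causes. A constant extracted that way can absorb all the intervening steps, and still fit well. Here dye escapes irreversibly after insertion, translocation and defect formation, which may be why leakage and fluorescence disagree about binding.

The direction isn't something I could deduce, but leakage can give a K up to about eight times the tryptophan value, even with straight lines. That rests on one system, so I can't divide by eight. I should suspect, though, that I'd be placing peptide on the membrane when it is really in solution.

So the leakage K gets labelled apparent, and I need another measurement. I'll make dye-free samples spanning my peptide and lipid concentrations, matching buffer, temperature and incubation time. I'll excite at 280 nm, subtract vesicle blanks, and fit two log-normal bands, fixing the free band's position and width from a peptide standard in buffer. Its amplitude relative to that standard gives free peptide, F. Then bound peptide per lipid is x = (total peptide − F)/lipid, and K = x × 55.3 M/F. Since K can rise and fall with either concentration, I'll interpolate between samples.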